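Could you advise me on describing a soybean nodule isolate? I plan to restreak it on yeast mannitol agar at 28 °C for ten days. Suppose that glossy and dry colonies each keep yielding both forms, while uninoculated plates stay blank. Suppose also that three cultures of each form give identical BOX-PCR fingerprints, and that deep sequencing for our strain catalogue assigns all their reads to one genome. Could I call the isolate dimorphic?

Contaminated agar is most people's first thought, but your blank plates would answer that.

I would look harder at the assumption that one visible object represents one individual, since anything that travels in groups can be recorded singly. Fish spotters, for example, may log several distant schools as one sighting. With nodule isolates, two organisms can found one colony, probably as a clump, and keep reappearing together like two forms of one strain.

That explanation needs two genetically different organisms, however. Your forms would match each other, the fingerprints would repeat between cultures, and the sequencing would leave no second genome to account for. Genetically matched types that regenerate one another are just the circumstances in which the ordinary reading holds. On those results, describe one strain with two colony forms, and carry on with your characterisation.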